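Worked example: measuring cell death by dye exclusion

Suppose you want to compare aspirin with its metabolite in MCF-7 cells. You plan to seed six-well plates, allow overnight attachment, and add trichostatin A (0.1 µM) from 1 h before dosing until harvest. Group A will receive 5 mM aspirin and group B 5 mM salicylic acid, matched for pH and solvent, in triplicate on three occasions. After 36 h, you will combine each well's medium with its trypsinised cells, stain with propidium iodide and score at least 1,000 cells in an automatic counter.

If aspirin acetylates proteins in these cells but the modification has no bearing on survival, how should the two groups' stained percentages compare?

If this comparison misled you despite matched pH and solvent, I would look first at what the cells actually received over 36 h. Group B has 5 mM salicylate from the outset, whereas group A accumulates it as aspirin hydrolyses. Since salicylate itself stresses cells, B could suffer slightly more. However, serum and cellular esterases add to spontaneous hydrolysis, so much of the aspirin should convert during the incubation. A large gap would require death to depend steeply on that early exposure, which is unlikely at a dose that tends to slow MCF-7 growth more than rupture membranes.

Trichostatin A or salicylate could also cause some death independently of aspirin's acetyl group. Both groups share the inhibitor and much of the salicylate exposure, so this mainly raises their common baseline. It would conceal a difference only if staining approached its ceiling, which is improbable with 0.1 µM trichostatin A over this period. Pooling the medium with the trypsinised cells also keeps detached dead cells in the count.

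You should therefore expect about the same propidium iodide-positive percentage in both groups, possibly somewhat above that of untreated cells. Acetylation that has no bearing on survival would give aspirin no excess killing, even with trichostatin A preserving the modification.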